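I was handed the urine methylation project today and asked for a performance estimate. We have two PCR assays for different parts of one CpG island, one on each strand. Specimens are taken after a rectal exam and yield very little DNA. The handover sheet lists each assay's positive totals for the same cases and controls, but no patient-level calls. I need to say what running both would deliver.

My first instinct is to copy the better total, since the island is probably methylated throughout. But that assumes both assays get a template. They need different fragments and different converted strands, and tumor copies remain sparse despite the exam. I should expect their positive patients to differ considerably.

I will therefore anchor on independence. With a and b positives among N cases, U = a + b − ab/N. Shedding links the assays somewhat, so I will report M + 0.7(U − M), taking M as the larger total, and mention that U itself is plausible. Discounting much harder would just bring my first assumption back.

The controls need identical arithmetic. Accepting either signal admits false positives from both assays, and that cost belongs beside the gain.

I must flag 0.7 as weakly supported. Once I have paired calls from real urine, I can use the combined count C to calculate our own factor, (C − M)/(U − M), and bootstrap patients for an interval. Then I can judge whether both assays deserve a place.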